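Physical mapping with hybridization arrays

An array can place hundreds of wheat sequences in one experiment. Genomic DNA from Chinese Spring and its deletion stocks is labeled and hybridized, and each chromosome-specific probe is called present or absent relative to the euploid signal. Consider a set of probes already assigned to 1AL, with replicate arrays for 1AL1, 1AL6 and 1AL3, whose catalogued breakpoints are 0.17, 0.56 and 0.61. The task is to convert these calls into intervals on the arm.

Test the lines against one another before drawing any intervals. Like PCR, an array detects sequence wherever it resides in the genome, so a fragment that has left the arm but survives elsewhere still gives a signal on every replicate.

Sort the lines by breakpoint, and include several known distal probes at scattered positions. Probes lost from a longer arm must also be lost from all shorter ones. When a line repeatedly violates this nesting for several probes, discard its breakpoint as a boundary and consult its records for other aberrations.

Expect this of 1AL6, which retains some sequences missing from 1AL3. Its signal therefore cannot establish a proximal location. Use the other two stocks: probes detected in both belong between the centromere and 0.17, those detected only in 1AL3 belong at 0.17–0.61, and those detected in neither belong at 0.61–1.00. Then look for broad agreement with linkage or synteny.

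The evidence on 1AL6 is limited and its cause unconfirmed, so check your own seed lot by counting probes present in it but absent from 1AL3.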